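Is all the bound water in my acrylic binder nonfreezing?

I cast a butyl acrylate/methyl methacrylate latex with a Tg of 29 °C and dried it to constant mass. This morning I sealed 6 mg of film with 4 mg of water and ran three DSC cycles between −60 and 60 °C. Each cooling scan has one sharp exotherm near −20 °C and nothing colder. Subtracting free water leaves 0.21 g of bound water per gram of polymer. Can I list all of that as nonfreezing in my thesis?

Not yet. A few thermal cycles probably give water too little time to penetrate dry film. The freezing bound peak can be absent altogether, and total bound water can read low by as much as half.

Weigh fresh dry pieces and immerse them in excess deionized water for seven days before sealing them in pans. Heat, cool and heat at 5 °C/min, then inspect the next cooling scan between −40 and −50 °C for freezing bound water. If that region is still flat, extend the soak before reporting zero.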